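To learn whether a drug blocks HIV integration, researchers count integrated reporter copies in T cells. Late counts can mislead, because untreated cultures lose copies, probably as cells expressing viral genes are outgrown. In general, a population measured after growth underrepresents its most burdened members.

**Exercise**

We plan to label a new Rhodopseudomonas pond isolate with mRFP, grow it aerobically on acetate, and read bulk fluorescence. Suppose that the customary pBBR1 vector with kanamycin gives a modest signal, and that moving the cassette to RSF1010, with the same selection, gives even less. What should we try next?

**Solution**

Fluorescent bacteria correspond to the expressing T cells. Plasmid-free relatives may outgrow them, making a good origin seem useless. An earlier harvest helps with T cells, but here we can remove the competitors.

Try another marker. In R. palustris CGA009, kanamycin holds mRFP on pBBR1 but leaves RSF1010 below one copy per chromosome, probably through weak killing, so gentamicin at 300 µg/mL is the default. For this isolate, that is a lead to test. Compare how fast each drug arrests wild type, and allow ten days for survivors on drug-free plates. Then use qPCR to count plasmids per chromosome in the RSF1010 construct with each marker. Keep a drug that kills promptly and irreversibly and holds the ratio well above one.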